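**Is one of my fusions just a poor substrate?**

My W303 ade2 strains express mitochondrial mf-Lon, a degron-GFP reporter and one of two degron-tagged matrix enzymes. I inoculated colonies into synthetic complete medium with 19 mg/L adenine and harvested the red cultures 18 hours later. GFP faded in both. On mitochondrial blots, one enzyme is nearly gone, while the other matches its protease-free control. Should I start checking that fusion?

**Best answer:** Yes, that fusion is the sensible suspect. Culture conditions cause false negatives when ade2 cells are collected while still growing on ample adenine, before degradation has begun. Yours grew to reddening on 19 mg/L, and the fading reporter confirms that the protease was working in both strains.

Sequence the tagging junction, check that the degron is intact and in frame, and confirm that the tagged end lies in the matrix. If those checks pass, the degron may be inaccessible, so try a longer linker. Keep your growth protocol.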